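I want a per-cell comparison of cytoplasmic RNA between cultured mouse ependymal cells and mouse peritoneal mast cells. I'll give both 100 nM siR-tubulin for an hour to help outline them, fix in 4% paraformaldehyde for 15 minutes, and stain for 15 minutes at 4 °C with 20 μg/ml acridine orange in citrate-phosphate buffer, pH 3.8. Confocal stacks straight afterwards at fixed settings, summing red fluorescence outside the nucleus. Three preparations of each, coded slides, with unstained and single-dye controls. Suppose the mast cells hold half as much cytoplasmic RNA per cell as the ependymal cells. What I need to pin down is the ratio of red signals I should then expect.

Do not expect a mast-to-ependymal ratio of 0.5. The mast cells will probably be brighter in red, possibly by a large margin, and the ratio cannot be calculated from their RNA content.

Acridine orange is a cationic dye that emits red when its molecules stack along a polyanion. Single-stranded RNA is one such template, but heparin is another, and peritoneal mast cells are packed with heparin-rich granules. They hold roughly tens of picograms of heparin per cell, compared with a few picograms of RNA. The sulfate groups remain charged at pH 3.8, and fixation does not remove this binding. Summing red fluorescence outside the nucleus will therefore mostly measure granules in the mast cells.

Non-RNA binding in ependymal cilia could also add signal, but cilia occupy a small volume and have no comparable polyanion store, so they are unlikely to offset the granules. Unstained and single-dye controls check autofluorescence and siR-tubulin bleed-through, but cannot identify what acridine orange has bound.

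Stain matched RNase-treated and mock-treated samples of both cell types. Bright mast cell granules should survive digestion. Subtraction will give a poor RNA estimate, however, because it takes a small difference between two large signals. For the comparison itself, use 18S or 28S rRNA FISH as a proxy for bulk cytoplasmic RNA, with a scrambled probe to check granule binding. That measurement should approach 0.5 if rRNA makes up a similar share in both.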